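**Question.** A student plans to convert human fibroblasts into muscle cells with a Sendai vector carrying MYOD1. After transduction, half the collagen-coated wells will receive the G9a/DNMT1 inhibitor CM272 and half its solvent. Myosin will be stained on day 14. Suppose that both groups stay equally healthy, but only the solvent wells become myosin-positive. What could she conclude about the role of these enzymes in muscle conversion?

**Model answer.** A dud vector batch is excluded, because the solvent wells convert. The difficulty is that the inhibitor acts on cells that must also sustain a replicating delivery system. Whenever a treatment stirs up host defences, it may cut off the input, which looks just like blocking the process under study.

Here the input is MYOD1, made only while Sendai RNA persists, and CM272 induces interferon response genes in fibroblasts. She might therefore declare the enzymes essential when the cells merely lacked MYOD1.

She can conclude only that this combination fails. In iPSC reprogramming, CM272 after Sendai can eliminate colonies, probably through antiviral restriction, even though it improves episomal yields and roughly triples lentiviral ones without raising transgene expression. The same conflict in muscle conversion is a suspicion that needs testing. She should measure OAS1, MX1 and MX2 after treatment, and vector RNA during the first week. Induced genes and falling RNA in healthy cells would support it. Rather than adding replicates, she should repeat the comparison with inducible lentiviral MYOD1, confirming equal expression in both groups.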